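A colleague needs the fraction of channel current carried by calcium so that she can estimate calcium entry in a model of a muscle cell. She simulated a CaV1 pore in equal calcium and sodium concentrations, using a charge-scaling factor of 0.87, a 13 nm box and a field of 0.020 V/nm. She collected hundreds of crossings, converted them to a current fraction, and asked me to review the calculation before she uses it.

Most people would do as she did, calculating 2N(Ca)/[2N(Ca) + N(Na)] from the counts and trusting it because events are plentiful. The formula is right, but the fraction inherits the voltage dependence of the crossing ratio.

Her effective voltage is the product of scaling factor, field and box height, about 226 mV. Similar models can lose almost all selectivity there. Equal counts would assign two thirds of the current to calcium, whereas a ratio of tens to one would assign nearly all of it. Her cell model could thus receive too little calcium and far too much sodium. More sampling at that field would not help.

I recommended these steps.

1. Lower the field to about 0.0088 V/nm or less, which keeps the effective voltage at or below 100 mV. This matters most.

2. Run replicates totaling tens of microseconds, since calcium will cross only a few times per microsecond.

3. Run sodium alone at both voltages, and compare its conductance and filter occupancy with the mixtures. Conductance is Nq/(tV), for N crossings in time t with unscaled charge q. Strong suppression by calcium indicates an intact block.

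4. Recalculate the fraction from the low-voltage counts only. Obtain an exact binomial interval for calcium's share of crossings, p, and convert both limits with 2p/(1 + p). Carry both through the cell model.

5. Report the original result separately with its voltage, and compare other simulations only at matching effective voltage.

The evidence for this collapse comes from few models, so her two series will be a useful check. They will not establish how real channels behave at high voltage. She should also state that applying the fraction at lower voltages is an extrapolation, and that her equal-salt mixture differs from extracellular fluid, where sodium greatly outnumbers calcium.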